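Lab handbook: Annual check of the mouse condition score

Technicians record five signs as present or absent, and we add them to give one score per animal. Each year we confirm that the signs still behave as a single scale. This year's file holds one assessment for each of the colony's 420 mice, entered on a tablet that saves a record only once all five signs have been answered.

The usual fit test can falsely reject a Rasch model when blanks have first been filled with their likeliest answers, since refitting leaves that artificial predictability in place. Our tablet allows no blanks, so proceed as usual.

1. Fit the Rasch model to all 420 records, because every value was observed.
2. Run Q1 at the 5% level, because comparing observed and expected counts within score groups reveals departures from the model.
3. If it rejects, examine the signs with the largest discrepancies, because imputation cannot explain them.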